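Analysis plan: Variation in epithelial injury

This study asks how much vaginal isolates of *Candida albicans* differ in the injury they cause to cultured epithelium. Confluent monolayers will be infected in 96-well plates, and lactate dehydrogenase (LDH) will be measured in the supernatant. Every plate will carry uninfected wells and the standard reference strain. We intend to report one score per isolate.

**Eligible data.** We will score only infections performed in serum-free, phenol red-free RPMI-1640. DMEM suits the host cells, but most vaginal isolates remain yeasts or short germ tubes in it. Because injury depends on hyphae, their differences would disappear into background while the highly filamentous reference still performed well.

**Conditions.** Monolayers will be serum-starved overnight in RPMI, given one yeast per 100 cells, and held for 24 hours at 37°C in 5% CO₂.

**Acceptance.** A pilot must show healthy uninfected monolayers, hyphae in clinical wells, and isolate signals reproducibly above background. A response from the reference alone will trigger a review of conditions.

**Outcome.** Each score will be 100 × (isolate − uninfected)/(reference − uninfected), calculated within a plate and averaged over independent experiments. Scores around 10–30% are ordinary for clinical isolates and will not be labelled harmless.

**Scope.** Support for this medium choice is limited to vaginal isolates on A431 cells. For any other line, we will first compare media side by side.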